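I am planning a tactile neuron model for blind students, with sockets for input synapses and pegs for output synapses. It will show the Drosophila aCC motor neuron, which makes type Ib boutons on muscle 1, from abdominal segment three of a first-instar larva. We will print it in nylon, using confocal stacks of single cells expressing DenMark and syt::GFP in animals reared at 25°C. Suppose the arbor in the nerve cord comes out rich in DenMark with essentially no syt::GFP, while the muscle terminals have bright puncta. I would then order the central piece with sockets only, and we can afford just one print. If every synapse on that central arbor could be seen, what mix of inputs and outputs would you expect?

I start from the expectation that a larval Drosophila motor neuron collects input in the nerve cord and releases transmitter at the muscle. Your supposed images fit that, but with one print I want to consider how they could mislead.

Many insect dendrites also carry outputs, so DenMark alone would not persuade me. The missing syt::GFP matters more, and the bright muscle terminals show that the reporter is expressed and reaches release sites in this very cell. The type Ib boutons themselves are peripheral and belong on another piece.

Could small central outputs escape detection? A site with few vesicles would be much dimmer than a bouton, so I cannot exclude an occasional one. If I assume the piece has 20 connectors, each represents 1/20 = 5% of its synapses. Assuming 200 real synapses, two missed outputs would earn 20 × 2/200 = 0.2 of a peg, whereas ten would earn 20 × 10/200 = 1 peg. That sum alone cannot settle it, but ten vesicle clusters would probably leave some visible puncta. Also, mixed arbors are typical of interneurons, while the central arbors of these body-wall motor neurons are overwhelmingly postsynaptic.

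I also wonder whether a first instar is too young for the label to have accumulated. But the larva already crawls using working synapses, and the reporter has reached the more distant muscle terminals. Gap junctions would be invisible to syt::GFP, and aCC may be electrically coupled to other cells, but such contacts are not the one-way chemical synapses that pegs and sockets represent.

So if every chemical synapse on that central arbor were visible, I would expect essentially all inputs, with zero outputs the likeliest count. I am about 90 to 95% sure that outputs would be too rare to merit a peg, though less sure that every individual cell has none. I would order the central piece with sockets only and put the pegs on the muscle 1 terminals.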